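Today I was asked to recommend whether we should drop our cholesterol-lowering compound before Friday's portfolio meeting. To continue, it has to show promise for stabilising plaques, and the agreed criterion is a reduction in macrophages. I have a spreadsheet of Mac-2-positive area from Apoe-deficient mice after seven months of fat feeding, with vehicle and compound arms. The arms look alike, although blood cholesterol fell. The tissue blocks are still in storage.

My recommendation depends on whether flat Mac-2 means flat macrophage content, and I cannot assume it does. The antibody sees only galectin-3-positive cells. Their share is low in old plaques and climbs with statins or cholesterol withdrawal. I don't know whether our compound does likewise, but if so, I could discard a working drug.

I need the blocks recut and the criterion judged on CD68. I'll request three to five sections per animal, with galectin-3 and nuclear co-stains and whole-plaque counts. Each mouse gets a separate phenotype value, f, equal to its double-positive count over its CD68 count. Multiplying the spreadsheet's compound-to-vehicle ratio by f(vehicle)/f(compound) should roughly reproduce the CD68 ratio. That is just a check, and borrowing f to meet Friday's deadline would be guessing.

I also want actin overlap, since CD68 can appear on smooth muscle cells. Because the real goal is stability, I need collagen, smooth muscle and necrotic core measured too.

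On Friday I'll say that macrophage content is still undetermined and recommend deferring the decision.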